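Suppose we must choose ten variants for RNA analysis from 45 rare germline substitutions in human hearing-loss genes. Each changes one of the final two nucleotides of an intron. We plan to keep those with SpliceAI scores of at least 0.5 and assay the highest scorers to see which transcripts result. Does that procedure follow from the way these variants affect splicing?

The final two intronic nucleotides form the acceptor AG. Splicing first joins the intron's start to a branchpoint farther upstream, then cuts after this AG to join the exons. Score cutoffs discard most known pathogenic human branchpoint variants, which is why those need selection by position. These substitutions leave the branchpoint intact, so that loss does not apply, whatever its cause. They destroy the acceptor, an event SpliceAI predicts well, and ranking by its score follows directly. Apply the 0.5 threshold and assay the ten highest scorers.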